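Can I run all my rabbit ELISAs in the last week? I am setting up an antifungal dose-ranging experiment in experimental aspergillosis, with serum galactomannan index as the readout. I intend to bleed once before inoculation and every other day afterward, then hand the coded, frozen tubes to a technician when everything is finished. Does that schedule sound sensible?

Best answer: Your results could label successfully treated rabbits as failures. Some have persistently high galactomannan without infection, and subtracting baseline is unreliable because that background masks change. By the last week, you could only discard their response data.

Assay during acclimatization instead, using a preset cutoff (start from 0.5). Confirm positives on fresh serum and replace those that persist. Test again within a day before inoculation, and have the numbers before you randomize. Later tubes can wait. Evidence on frequency is thin, so check your first delivery before ordering many spares.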